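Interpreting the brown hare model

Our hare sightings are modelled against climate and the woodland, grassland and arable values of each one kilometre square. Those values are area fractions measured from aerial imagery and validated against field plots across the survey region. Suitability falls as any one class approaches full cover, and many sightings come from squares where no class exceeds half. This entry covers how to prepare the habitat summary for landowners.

The standard practice is to read class values as cover, which can mislead when they are consensus scores merged from several maps. In those products, disagreement lowers the leading score, so a species in badly classified places seems to avoid everything. One would then map each pixel's maximum class value and check whether suitable sites lie where it is low. Our values, however, are measured fractions validated in the field. A low maximum here means that the square really is mixed, so skip that diagnostic and interpret the model normally.

1. Confirm that the model predicts held-out sightings and that background points reflect where observers searched. Accurate cover data cannot make up for uneven survey effort.

2. Tabulate the direction and shape of each important response. Viewing the classes together shows which combinations are associated with hares.

3. Read the horizontal axes as actual area. A woodland value of 40 percent means that about 40 percent of the square is wooded, within the product's stated error.

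4. Interpret the curves jointly and only across the sampled range. Fractions share a fixed total, so more arable land necessarily means less of something else.

5. Summarise the composition of occupied squares against background squares. This shows whether hares occur in mixed land more often than its availability would suggest.

6. State the association directly. If the comparison agrees with the curves, write, "Suitability for hares was highest in squares containing a mixture of cover types and lower where one type dominated." No caveat about conflicting source maps is needed.

7. Keep the statement at the scale measured. Fractions tell landowners how much of each cover type a square holds, but they do not show where within it the animals feed.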